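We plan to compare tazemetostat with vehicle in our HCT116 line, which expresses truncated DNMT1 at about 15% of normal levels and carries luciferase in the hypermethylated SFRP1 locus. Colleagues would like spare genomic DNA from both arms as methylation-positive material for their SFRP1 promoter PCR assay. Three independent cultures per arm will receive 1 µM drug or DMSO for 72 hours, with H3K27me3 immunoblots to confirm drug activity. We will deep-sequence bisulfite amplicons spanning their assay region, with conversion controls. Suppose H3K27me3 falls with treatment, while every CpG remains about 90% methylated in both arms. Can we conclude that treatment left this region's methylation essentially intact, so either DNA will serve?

The claim concerns methylation of one region, and the sequencing measures that region in the very DNA to be shared. Tazemetostat inhibits EZH2, and the fall in H3K27me3 shows that it acted. Reduced DNMT1 could make maintenance methylation unusually vulnerable to an indirect drug effect, but 72 hours allows roughly three divisions, and even one round without maintenance would take 90% towards 45%. Slower growth under the drug might conceal a defect that would emerge later, yet this would not alter the DNA already harvested.

DMSO can itself influence chromatin, and the luciferase insertion could have disturbed local methylation. Both are shared by the two arms, so a simple comparison would miss them. The result is absolute, however, and at about 90% per CpG neither has removed much. If the insertion prevented one allele from amplifying, the reads would still demonstrate heavily methylated template spanning the assay region, which is what a positive control must supply.

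Bisulfite treatment has its own effects. Incomplete conversion mimics methylation, but the conversion controls address that. It also fragments DNA and leaves methylated and unmethylated templates with different compositions, allowing sampling noise or amplification bias. Agreement across six cultures argues against sampling noise, while bias more often favours unmethylated molecules and is a poor explanation for uniformly high values at a locus already known to be hypermethylated. Bisulfite reads hydroxymethylcytosine as methylated too, but that base is scarce in cultured cancer lines, wholesale replacement within three days is implausible, and a bisulfite-based PCR would read it identically anyway.

None of these possibilities poses a material risk to the intended use. On the supposed results, treatment left methylation of this region essentially intact at this dose and duration, and DNA from either arm will serve as methylation-positive material.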